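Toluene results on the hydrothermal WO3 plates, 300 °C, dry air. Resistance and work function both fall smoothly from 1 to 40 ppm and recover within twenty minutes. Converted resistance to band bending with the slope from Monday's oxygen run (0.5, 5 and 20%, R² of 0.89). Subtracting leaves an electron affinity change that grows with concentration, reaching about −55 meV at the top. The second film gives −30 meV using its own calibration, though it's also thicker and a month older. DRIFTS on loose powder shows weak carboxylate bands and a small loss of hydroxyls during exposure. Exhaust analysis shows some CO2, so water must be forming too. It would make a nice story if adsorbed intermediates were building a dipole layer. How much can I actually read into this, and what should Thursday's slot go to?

Treat the dipole layer as plausible but unproven. A three-point calibration with R² of 0.89 leaves the slope very uncertain, and a slope error alone produces a residual that grows with concentration. The films agree in sign but share that weakness. Even a real dipole could come from product water, and powder DRIFTS doesn't settle that.

First, see whether a slope within the calibration's uncertainty erases the residual. It probably will, so give Thursday to six or seven settled oxygen levels on the first film, up and down, followed by 40 ppm toluene.

Oxygen calibration can fail on flame-made gamma WO3, possibly because molecular oxygen adds dipoles. Your plates may differ, but recalibrate only if both signals rise reversibly and ln R is linear in work function. Otherwise, report toluene's own slope and give the affinity change as a range over plausible slopes.

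If time remains, add water alone at about 160 ppm, the most that toluene could produce. A residual that survives a valid recalibration and clearly exceeds water's would justify "consistent with adsorbed intermediates."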